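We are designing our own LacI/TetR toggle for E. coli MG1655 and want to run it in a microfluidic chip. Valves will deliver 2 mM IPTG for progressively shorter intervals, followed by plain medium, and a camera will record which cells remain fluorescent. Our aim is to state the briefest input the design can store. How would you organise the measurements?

Check concentration before programming the valve series. With the LacI/cI toggle pTAK117 in E. coli PB103, in LB at 31°C, 2 mM works continuously but misses short pulses that 10 mM can record. Changing duration alone can there inflate the minimum more than twofold. Your circuit and host differ, so take this as a reason to test yours.

Divide one culture between 2 and 10 mM IPTG, each for 30 minutes and one, two and four hours. Include uninduced cells, continuously induced cells and a pulsed version lacking the feedback repressor. Wash twice and allow three hours of inducer-free growth, watching for growth impairment. Score at least 500 cells per condition against a threshold from the uninduced sample.

If 10 mM switches cells sooner, map 2, 5, 10 and 20 mM against 15, 30 and 60 minutes. Otherwise, try one higher dose, such as 20 mM, before settling on 2 mM.

Let that comparison set the chip's doses, and quote every minimum with its concentration, fraction switched and time since washout.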